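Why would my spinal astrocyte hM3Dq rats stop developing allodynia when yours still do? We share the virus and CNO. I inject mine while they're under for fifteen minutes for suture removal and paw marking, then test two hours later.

My best bet is the fifteen minutes under anesthetic. Touch and movement input (Aβ fibers) during the first minutes of astrocyte activation appears to set the direction of the effect: nociceptive synapses strengthen with it and weaken without it. Your rats miss that input just as CNO arrives, so thresholds can stay near baseline even once they are fully awake. The anesthetic may also contribute directly, and the synaptic weakening may not hold in females. If you use ketamine, xylazine or dexmedetomidine, lingering analgesia could also hide allodynia. Do the suture removal and marking at least a day or two beforehand, give CNO to awake, habituated rats, and let them move freely straight away, with consistent handling.

The quickest check is a crossover in the rats you already have. Give half CNO awake and half under your usual fifteen minutes of anesthesia, then swap three or four days later. Take baselines before any anesthetic, and test blind at about 1.5, 4.5, 24 and 48 hours. Include mCherry-only controls given CNO both ways if you have them. Allodynia only after awake dosing points to dosing under anesthesia, and I'd expect the time course to show a lost response rather than a delayed one.

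The next suspect is testing too soon after surgery. If those sutures are from the virus injection, you are probably only 7 to 14 days out, when expression may still be rising. Postoperative sensitivity can also leave thresholds little room to fall, so compare current baselines with presurgical ones and check for recent analgesics. Retest at three to four weeks, and run the crossover then too, so that rising expression doesn't confuse it.

If awake dosing still fails, check your working solution, since sharing CNO doesn't mean it was prepared or stored alike. Make it fresh, look for crystals, and confirm the dose, route and whether you weighed freebase or salt.

Failing that, perfuse two or three rats about 90 minutes after awake CNO and stain for the reporter, Sox9 and Fos. Weak expression in the L4 to L5 dorsal horn points to targeting or virus handling, good expression without Fos suggests drug delivery, and Fos-positive astrocytes send you back to the behavioral testing.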